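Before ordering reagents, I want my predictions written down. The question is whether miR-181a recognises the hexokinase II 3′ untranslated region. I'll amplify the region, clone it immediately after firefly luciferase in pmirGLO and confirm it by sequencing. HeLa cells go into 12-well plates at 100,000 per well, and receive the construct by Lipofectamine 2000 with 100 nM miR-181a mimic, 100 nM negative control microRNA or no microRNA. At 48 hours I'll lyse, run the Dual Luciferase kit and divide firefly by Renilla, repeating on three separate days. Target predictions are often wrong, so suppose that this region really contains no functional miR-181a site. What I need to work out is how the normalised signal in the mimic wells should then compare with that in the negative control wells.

In pmirGLO, the insert becomes part of the firefly transcript's 3′ untranslated region, while Renilla is expressed separately from the same plasmid. Dividing firefly by Renilla largely cancels differences in transfection, cell number and lysis. For the ratio to fall, the mimic must reduce firefly relative to Renilla, and with no functional site, the insert gives it no direct way to do so.

Could the mimic act on the luciferase sequence or elsewhere in the vector instead? It would need an effective site within a reporter transcript, so most of the backbone is irrelevant. A given seven-base seed match occurs by chance roughly once in 16,000 bases, making the odds about one in ten across the 1,650 or so bases encoding firefly. Even then, coding-region sites are usually weak because translating ribosomes displace the silencing complex. The vector's own untranslated sequence is short and offers fewer opportunities still. Appreciable repression by this route is unlikely and doesn't change the prediction.

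The negative control wells receive the same 100 nM of small RNA and the same Lipofectamine treatment, so transfection stress and competition for the silencing machinery are broadly shared. Both groups might differ a little from the wells without microRNA, which is why the negative control is the right reference. For each day, I'll divide the mimic ratio by that day's negative control ratio. Ordinary scatter might be roughly 10 to 20%, with no consistent direction expected across the three days.

If the region has no functional miR-181a site, the normalised signal in the mimic wells should be about the same as in the negative control wells, giving a relative activity close to 1.0.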